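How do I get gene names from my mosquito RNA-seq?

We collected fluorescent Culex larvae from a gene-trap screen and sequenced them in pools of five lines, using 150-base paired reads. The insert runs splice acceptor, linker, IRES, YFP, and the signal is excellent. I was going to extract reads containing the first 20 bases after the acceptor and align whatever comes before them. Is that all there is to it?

The detail that catches my eye is the linker and IRES lying between your search string and YFP. A host exon can bypass the intended acceptor and join a cryptic one close to the start codon. Such larvae can be very bright, yet their transcripts lack your string. You would miss them, and any hits would misleadingly agree with your map.

Search instead for the beginning of the YFP coding sequence and its reverse complement, long enough to be absent from the Culex genome. Insist on a mate matching YFP, and make sure that another fluorescent marker cannot explain the hit. Compare the bases preceding YFP with your insert, working backward until agreement ends. That is your candidate junction. Clip off all insert bases before aligning the host part.

Look for an AG just before that point in the insert and a splice donor at the host exon's end. Then verify insertion position and orientation by flanking PCR. Nobody knows how general this bypass is, so compare junctions across your independent lines.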